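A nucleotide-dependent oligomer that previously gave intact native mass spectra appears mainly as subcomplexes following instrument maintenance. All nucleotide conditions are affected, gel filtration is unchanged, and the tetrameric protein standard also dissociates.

The instrument is most likely activating the ions more than it did before maintenance. The standard also falls apart and gel filtration is unchanged, so leave the protein preparation alone and troubleshoot with the standard.

First compare the current settings and readbacks with those from a good acquisition, since servicing can leave a default tune loaded. Restore the old values, then lower the cone or in-source trapping voltage and collision energy in 10 V steps, one at a time. Check the source temperature too.

Next compare the backing and collision cell pressures and confirm the gas type and flow. Altered pumping or gas supply can change collisional cooling and activation at identical voltages. If those match, try a fresh emitter at the lowest stable spray voltage, and a fresh standard in new 150 to 200 mM ammonium acetate.

The charge states help distinguish the causes. Highly charged monomers paired with charge-stripped complexes missing one subunit indicate gas-phase dissociation. Subcomplexes with ordinary native charge states point towards the solution or spray.

Once the standard is intact, rerun your most stable nucleotide condition and save the tune with its pressure readings. If gentle settings cannot rescue the standard, send the engineer the before and after spectra and ask for the source assembly, pressures and actual voltages to be checked.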